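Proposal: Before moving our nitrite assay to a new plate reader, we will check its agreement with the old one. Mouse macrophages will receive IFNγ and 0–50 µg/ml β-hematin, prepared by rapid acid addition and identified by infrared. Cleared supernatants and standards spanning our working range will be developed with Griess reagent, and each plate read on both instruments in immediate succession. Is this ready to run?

Review: I paused over the use of a quickly precipitated solid at a weighed dose, since potency can then depend on how fine the particles turn out. This synthesis favours nanocrystals, which boost IFNγ-induced nitric oxide about threefold rather than the twofold of parasite-sized crystals, probably through greater surface area. Neither value need represent natural pigment, which can be stronger than synthetic material.

That only misleads when the response is used to say something about the stimulus. Here the cells merely supply nitrite, and both instruments read the same wells. Any extra nitrite is presented equally to each, so it cannot create a disagreement between them.

Go ahead with the powder as prepared. Convert each reader's absorbances using its own standard curve, and examine the paired differences across the working range.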